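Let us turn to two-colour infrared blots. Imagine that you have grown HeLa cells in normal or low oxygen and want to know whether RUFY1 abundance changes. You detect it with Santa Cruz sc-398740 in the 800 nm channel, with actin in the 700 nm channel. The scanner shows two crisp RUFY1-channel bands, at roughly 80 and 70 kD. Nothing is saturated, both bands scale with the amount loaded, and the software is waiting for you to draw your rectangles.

Many of you would look up RUFY1, find isoforms of those two sizes, and draw one rectangle around the pair. Draw it around the upper band alone. When RUFY1 is knocked down in HeLa, this antibody's 80 kD band fades while its 70 kD band stays. The lower signal is a cross-reaction that happens to run where the short isoform should.

Doesn't the excellent linearity count for something? It tells you that the scanner measures faithfully. An unrelated protein also doubles when you load twice as much.

Consider the cost of including it. Call its share of the combined control signal f. If it stays constant, your measured fold change equals (1 − f) times the real fold change, plus f. With equally bright control bands, a real tripling would read as a doubling, however many replicates you ran.

So, first, put control lysate next to a knockout, or a knockdown against every isoform, and confirm which band responds. Second, outline the 80 kD band, running the gel longer if the pair is unresolved. Watch the automatic background setting, because a border sampled below your rectangle may land on the 70 kD band. Third, subtract the mean background from the mean band intensity and multiply by the rectangle's area. Fourth, divide by actin, measured the same way, and then by the average of that ratio in the normal-oxygen lanes on the same membrane. Fifth, measure your depleted lane with those rectangles. Substantial leftover signal means that depletion was incomplete or something non-specific is still inside.

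Finally, write "long-isoform RUFY1" on the axis, because you have not measured a total. The evidence here is narrow, so repeat the depletion control with a new lot or cell type. In HEK293T, where the isoforms are about equally abundant, the long form would represent only around half the protein.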